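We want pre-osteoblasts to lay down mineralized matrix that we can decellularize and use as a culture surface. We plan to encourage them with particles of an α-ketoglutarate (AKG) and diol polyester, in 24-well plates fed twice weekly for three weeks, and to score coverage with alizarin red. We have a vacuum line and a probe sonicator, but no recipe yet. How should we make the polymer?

Your supplement will be built into a backbone with a second ingredient. A material like that cannot free one component without freeing the other, so a partner picked for durability becomes a treatment too. Your cells readily engulf these particles and will get one diol for every AKG.

A three-week culture makes hydrophobic 1,10-decanediol tempting for slow release. However, its particles suppress osteoblast differentiation, probably partly because the diol is toxic, so you could harvest poorer matrix than with no supplement at all. Particles made with 1,8-octanediol increase mineralization.

Choose the diol by what the cells tolerate, starting with octanediol. Melt it with an equal mass of AKG and stir at 120 °C under vacuum for 36 hours, without catalyst. Precipitate from dichloromethane into methanol. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, sonicating for two minutes. Titrate around 20–30 µg per well, and scale up once alkaline phosphatase and mineral exceed untreated, diol-only and size-matched PLGA controls.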